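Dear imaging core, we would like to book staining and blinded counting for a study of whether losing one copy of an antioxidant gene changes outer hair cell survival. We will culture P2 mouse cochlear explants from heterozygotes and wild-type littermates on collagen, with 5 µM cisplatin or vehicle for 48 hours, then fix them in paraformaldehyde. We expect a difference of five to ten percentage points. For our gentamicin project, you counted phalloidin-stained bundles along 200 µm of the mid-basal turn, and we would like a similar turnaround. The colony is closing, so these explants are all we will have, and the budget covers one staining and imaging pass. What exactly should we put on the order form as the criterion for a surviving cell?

A difference of five to ten points is small. Two hundred micrometres holds roughly seventy-five to ninety outer hair cells, so misclassifying a handful per explant could create or erase your effect. The criterion has to separate dead cells from merely injured ones.

Phalloidin labels filamentous actin, which shows bundles well but does not establish whether a cell lies beneath them. Cisplatin can damage a bundle while the cell body persists, and apical remnants can outlast a dying cell. An antioxidant gene might affect bundle damage differently from death, so the error need not cancel between genotypes. Blinding would not correct that, however well the count served your gentamicin project.

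The collagen holds the tissue down, but also lets it settle unevenly, so immature bundles can tilt out of view. Optical sections through the whole epithelium deal with that. Paraformaldehyde rules out adding a live viability dye afterwards, but it preserves both actin and the usual hair cell antigens. The detergent needed for antibody entry should leave those fixed structures in place.

Myosin VIIa would mark the cell body regardless of its bundle. It also labels inner hair cells, but their position distinguishes them. More troublesome is its persistence in corpses and fragments, which means you must require a healthy nucleus too. Prestin is more specific but weak at this age, and a death marker would miss cells already cleared. Adding one routine antibody and a nuclear dye still fits a single pass, at the cost of somewhat slower counting.

I would write, “A surviving outer hair cell is a myosin VIIa-positive cell body in the outer hair cell region containing an intact, uncondensed, unfragmented DAPI-stained nucleus, with or without a bundle. Count blind in confocal stacks along 200 µm of the mid-basal turn.” Ask the core to use an antibody lot it has already validated, and to extend each stack below the hair cell nuclei. I am confident this measures survival better than bundles do, though your explant numbers may still leave five points unresolved.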